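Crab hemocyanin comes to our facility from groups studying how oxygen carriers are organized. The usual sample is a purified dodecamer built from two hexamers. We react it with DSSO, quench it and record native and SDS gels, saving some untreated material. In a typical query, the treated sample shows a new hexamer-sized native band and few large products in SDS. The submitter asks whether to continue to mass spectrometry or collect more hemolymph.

Requesting new material at this point could waste an intact preparation. Modification can make a loosely joined assembly come apart inside a native gel while it stays whole in buffer. How commonly this happens is unknown, so test the batch.

1. Select a size-exclusion resin that separates 6, 12 and 24 subunits, so that both splitting and aggregation are visible.
2. Inject untreated and treated samples at similar concentrations in physiological buffer. Use the untreated peak as the reference, because shape influences elution. If even that sample dissociates, use another solution measurement at the working concentration.
3. Let this comparison decide. Collect and digest a matching peak, even if it splits again on a gel. Matching elution supports assembly, although it does not prove an unchanged conformation.
4. Where extra peaks appear, pool only cleanly separated dodecamer, since other species contribute misleading links. Ask for more hemolymph only if the pool is insufficient.
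5. Do not raise the dose just to obtain a fully linked SDS band. The hexamers may meet at a patch too small or too poor in lysines to be bridged.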